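When you compare related proteins by transient transfection, a shared vector can limit one far more than the other. In rat 832/13 cells, tagged human G6PC2 accumulates much less than its relative G6PC1 when both are expressed from pcDNA3.1D. Moving both to pJPA5, another CMV vector, raises G6PC2 greatly and G6PC1 modestly, leaving roughly equal levels. With only one vector, you could blame the protein for a gap that depends on the construct, or abandon an enzyme as too weakly expressed to assay.

The cause is not established. The extra 5′ untranslated and linker sequence in pJPA5 might favor one coding sequence, or the vector might simply be stronger while G6PC1 is already near a cellular ceiling.

For this pair in these cells, use pJPA5 to close the gap. Some gaps remain in that vector: mouse G6PC2 is expressed more highly than human G6PC2. For other proteins or cells, run this check before explaining a gap.

1. Move both coding sequences, with unchanged tags, into another high-expression vector.
2. Transfect all four combinations side by side at your usual plasmid dose and a lower one, using at least two plasmid preparations.
3. Blot lysate dilutions so that strong and weak bands are quantifiable, normalize to loading, and calculate the ratio of the two proteins for each vector and dose.

If the gap shrinks at both doses, report it as vector-dependent and continue with the better vector. If it shrinks only at the higher dose, suspect a ceiling. If it persists, measure mRNA and turnover before calling it intrinsic.

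To compare activities, match measured protein levels. One way is to use a different vector for each enzyme. Subtract control-cell background and include a catalytically dead mutant that expresses normally. Expression from pJPA5 makes G6PC2 activity detectable in microsomes from 832/13 cells, yet G6PC1 remains far more active in that assay at similar abundance.

One vector is enough when you only need to know which protein accumulates more from it, or when activities are measurable and protein levels already match. It also suffices for identifying G6PC2 point variants that markedly lower expression: variants such as His177Tyr and Tyr207Ser are low both from pcDNA3.1D in COS cells and from pJPA5 in 832/13 cells.

Before you attribute an expression gap between related proteins to the proteins themselves, compare both side by side in a second vector.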